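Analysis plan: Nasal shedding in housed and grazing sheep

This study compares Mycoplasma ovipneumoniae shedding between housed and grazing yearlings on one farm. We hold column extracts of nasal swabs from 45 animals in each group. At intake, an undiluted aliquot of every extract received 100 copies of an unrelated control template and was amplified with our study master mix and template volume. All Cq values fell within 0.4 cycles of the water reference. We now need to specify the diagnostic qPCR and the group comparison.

All extracts will be tested neat under the standard protocol. Testing at 1:10 as well is warranted when material carried through the column may suppress amplification, as it can in sheep nasal extracts, sometimes hiding most positives. Our intake results exclude that concern, because a small spike amplified without delay in every undiluted extract under the same reaction conditions. With no delay to relieve, dilution would add about 3.3 cycles and lose animals shedding small amounts.

Each plate will carry a standard curve, an extraction blank and a no-template control. Samples will be run in duplicate and called positive on amplification with the correct melt peak. Discordant duplicates will be repeated. Loads will be read from the standard curve using the neat wells.

We will report the positive proportion in each group with a 95% confidence interval and compare the groups by Fisher's exact test. The outcome will be termed detectable nasal shedding, since animals with negative nasal swabs may still carry the organism deeper in the airway.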